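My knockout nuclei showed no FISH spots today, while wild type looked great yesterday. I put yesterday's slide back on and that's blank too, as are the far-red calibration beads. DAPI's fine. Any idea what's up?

It's almost certainly the microscope's far-red channel. Blank beads can't be explained by your hybridisation, so the knockout slide may be perfectly good.

Keep the beads on and check these in order:

1. The settings may have changed. Reload them from one of yesterday's images and confirm the excitation line, power, emission range and exposure or gain.
2. The red laser or LED may be off. Check its key, shutter and interlock, then restart the hardware and software. Look for red light scattered at the slide during acquisition, without looking into the beam. If there's none, the fault is on the excitation side.
3. A filter or dichroic may be misplaced. If red light reaches the slide, check that the right emission filter is seated and reinitialise the wheel or turret.
4. The detector may be off or have tripped its overload protection, if far-red uses a separate one. Reset it or assign the channel to another detector.

Judge by the screen, since far-red emission is barely visible by eye. If the beads stay blank, send the facility manager your bead image and borrow another microscope.

Meanwhile, keep the slides dark at 4°C, where they should last for days. Once the beads and wild type show up again, image both genotypes in the same session before repeating any FISH.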